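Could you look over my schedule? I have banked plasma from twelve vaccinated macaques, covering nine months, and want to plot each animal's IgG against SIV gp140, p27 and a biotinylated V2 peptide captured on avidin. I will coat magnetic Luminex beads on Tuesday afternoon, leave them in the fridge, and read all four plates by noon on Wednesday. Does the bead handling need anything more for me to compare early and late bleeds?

Your schedule is fine as written. Bead storage becomes a concern when one coupled batch supplies assays over weeks or months. In that time at 4°C, some HIV and SIV antigens can gain signal while others lose it, and biotinylated ones like your peptide can be particularly variable. The resulting drift can pass for a change in antibody level.

Your nine months, however, describe when the blood was drawn. The beads will be less than a day old when the last plate is read, and refrigeration is adequate for that interval. Freezing aliquots or running a storage comparison would gain you nothing here.

After coupling on Tuesday, block the beads, suspend them in your normal storage buffer and keep them at 4°C in the dark. On Wednesday, resuspend them thoroughly and make one mixture for all four plates. Keep each animal's bleeds together on a plate, with your usual blanks and a dilution series of freshly thawed control. Apply your normal acceptance criteria, then plot the time courses.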